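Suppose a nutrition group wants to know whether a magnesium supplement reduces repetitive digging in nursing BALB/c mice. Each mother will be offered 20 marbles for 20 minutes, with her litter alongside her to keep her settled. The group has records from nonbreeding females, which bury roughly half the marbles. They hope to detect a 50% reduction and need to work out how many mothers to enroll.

Begin with how a count arises. A marble is scored only when digging covers at least two-thirds of it, and the count cannot fall below zero. If controls average B marbles and treatment removes a fraction f, the expected difference is D = f × B.

The difference between two group means, each from n animals with standard deviation s, has standard error s × √(2/n). For 80% power at a two-sided 5% level, D must be about 2.8 standard errors. Rearranging gives n ≈ 16 × (s/D)² per group.

Everything therefore depends on B. The nonbreeding records suggest B = 10 and D = 5. However, C57BL/6J dams with pups bury only about one marble. If BALB/c dams behave similarly, D is half a marble. At equal s, that would require a hundred times as many animals. The spread also shrinks near zero, but generally too little to compensate. A new cage does not restore B, whereas removing the pups raises it. The procedure follows from this.

1. Fix the test at postpartum day 10 with six pups per litter.
2. Place each dam alone on 5 cm of sawdust, with her pups warm and out of earshot in another room. Wait 30 minutes, add the marbles, and score after 20 minutes.
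3. Pilot untreated dams this way and with pups present. The evidence comes from one strain, so this check is essential in BALB/c mice.
4. Subtract the pups-present mean from the separated mean to approximate the available decrease. Choose D within it, and calculate n using the separated dams' s.
5. Select the supplement dose in lactating mice, since responsiveness can also differ from that of nonbreeding females.
6. In the main experiment, verify that controls remain well above the floor, and compare activity and rotarod performance between the groups of dams.

The resulting estimate describes burying during pup separation, which may differ from baseline anxiety.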